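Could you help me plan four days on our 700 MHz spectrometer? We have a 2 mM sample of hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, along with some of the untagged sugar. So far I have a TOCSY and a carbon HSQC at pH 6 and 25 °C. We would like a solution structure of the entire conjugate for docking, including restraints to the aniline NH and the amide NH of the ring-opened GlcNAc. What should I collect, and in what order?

An NH proton gives useful restraints only if it exchanges slowly enough with water, and your two respond oppositely to pH. The aniline probably exchanges by protonation even in mild base, whereas the amide's exchange is base-catalyzed. Generic rates suggest pH 7.5 to 8, but this amide can remain useful above 9, so make 9.4 your leading candidate.

The rates match at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant. Tenfold errors in both can move the answer a whole unit, so never let estimates limit your search.

1. Dissolve the conjugate in 95% H2O and 5% D2O.
2. Acquire 1D spectra from pH 6 to about 10 at your intended NOESY temperature, using smaller increments above 8.5. This matters most, because 9.4 rests on one compound and may move with buffer and temperature.
3. Track each linker NH separately from the other amides. Exchange at rate k adds roughly k/π hertz to the linewidth. Run the NOESY where the weaker signal is best, and try cooling if it is marginal.
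4. Assign proton and carbon shifts there and at pH 6. Negligible differences support one structure across that range. Large ones mean you may have characterized only the alkaline form.
5. Compare shifts with the untagged sugar at pH 6. Keep that sugar out of base, where it can epimerize or degrade. Residues with unchanged shifts can take their known conformations.
6. Give the opened ring its own NOEs and three-bond couplings, and fit it as an ensemble, expecting several conformers.
7. Measure NH shifts against temperature. An aniline slope of small magnitude, around −2 to −3 ppb/K, suggests a hydrogen bond to the ortho carboxylate.

Lower pH may still yield some restraints. If you change labels, screen again, especially for the 3- and 4-amino isomers, which cannot form that hydrogen bond.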